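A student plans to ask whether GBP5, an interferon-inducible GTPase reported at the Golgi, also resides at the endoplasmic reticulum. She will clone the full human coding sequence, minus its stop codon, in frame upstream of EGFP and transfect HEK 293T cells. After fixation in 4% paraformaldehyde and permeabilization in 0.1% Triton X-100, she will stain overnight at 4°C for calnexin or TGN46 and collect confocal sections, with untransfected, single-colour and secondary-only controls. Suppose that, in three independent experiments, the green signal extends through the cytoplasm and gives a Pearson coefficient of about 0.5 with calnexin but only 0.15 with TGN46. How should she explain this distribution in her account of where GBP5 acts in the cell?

The green signal reports where the fusion goes, so the first question is whether the fusion is processed like GBP5. The native protein ends in a CaaX motif. Its cysteine is geranylgeranylated, the last three residues are removed, and the new terminus is methylated. This lipid anchor is needed for normal Golgi targeting, and the transferase recognizes the motif only at the extreme C terminus. Removing the stop codon and appending EGFP puts roughly 240 residues after it, so essentially none of the fusion will be prenylated. It will fold and fluoresce but remain largely soluble.

Paraformaldehyde then crosslinks that soluble protein in place, so much of it survives the Triton. The ER runs throughout the thin cytoplasm of a 293T cell, and confocal microscopy cannot cleanly separate its tubules from the surrounding cytosol. Both channels are also dark in the nucleus and outside the cell. A Pearson coefficient of 0.5 can easily follow, whereas a diffuse signal correlates poorly with the compact TGN46 spot. The staining controls test none of this.

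Overexpression might also saturate Golgi binding sites and spill protein elsewhere. However, that would usually leave Golgi enrichment visible in dim cells. It is secondary here, because the anchor will be missing at every expression level.

She should explain the distribution as most likely that of unprenylated, cytosolic GBP5-EGFP. It supports neither ER residence nor absence from the Golgi, and it cannot show where native GBP5 acts. She should rebuild it as EGFP-GBP5 with the native C terminus and stop codon, express it modestly, and compare it with a CaaX cysteine-to-serine mutant and free EGFP. The corrected fusion should concentrate at the Golgi, while the mutant should resemble her present images. Any remaining ER claim needs confirmation by staining endogenous GBP5 in interferon-γ-treated cells.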